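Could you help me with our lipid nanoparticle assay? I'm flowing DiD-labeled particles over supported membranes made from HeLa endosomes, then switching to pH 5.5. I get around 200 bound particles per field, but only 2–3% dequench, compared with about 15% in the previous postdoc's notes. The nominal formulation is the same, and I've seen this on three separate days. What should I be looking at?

My best bet is the particle batch, since the same nominal formulation can behave quite differently. I'd consider these causes, in order:

1. The particles have aged or are underlabeled. Ionizable lipids degrade, and too little DiD gives little dequenching. Remake them from fresh lipid, and check that 0.1% Triton X-100 raises bulk fluorescence severalfold. If it doesn't, titrate DiD from 1 to 5 mol%.
2. Acidification is incomplete or slow. Measure the outflow pH and time the exchange with fluorescein. Use fresh 20 mM MES or citrate in saline, flushing at least five chamber volumes within seconds.
3. The membrane is patchy or immobile. Particles stuck on glass inflate your denominator. Check coverage and photobleaching recovery, then use freshly cleaned glass and more vesicles if needed.
4. The endosomes were frozen. Thawed endosomes can form uneven membranes that dock virus normally but don't support fusion, though nanoparticles may be less sensitive. If yours came from the freezer, move this to the top and try a new prep, kept at 4 °C and used within two weeks.
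5. Your scoring differs. Match the postdoc's threshold and observation window, ideally by reanalyzing an old movie.

For your next run, verify the pH, then compare current and fresh particles on both endosomal membranes and a synthetic anionic bilayer, such as DOPC with 20% DOPS. Rescue by fresh particles implicates the batch, while good fusion only on synthetic bilayers implicates the endosome prep. Count about 1,000 particles per condition, since one field gives only five events.

If everything stays low, try pH 5.0 and ask whether the postdoc preincubated with serum or ApoE, which can change fusion.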